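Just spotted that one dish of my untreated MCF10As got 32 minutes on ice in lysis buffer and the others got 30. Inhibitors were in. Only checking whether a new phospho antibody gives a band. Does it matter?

No, it doesn't matter. Two extra minutes on ice with inhibitors present is well within normal handling variation and won't affect whether the antibody gives a band. Carry on and use that lysate with the others.

Untreated MCF10As can have little basal phosphorylation at some sites, so a blank lane wouldn't necessarily mean a bad antibody. If you can, include a lysate stimulated for your target, such as 5 to 10 minutes of 50 ng/mL EGF after starvation for EGFR, ERK or AKT sites.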